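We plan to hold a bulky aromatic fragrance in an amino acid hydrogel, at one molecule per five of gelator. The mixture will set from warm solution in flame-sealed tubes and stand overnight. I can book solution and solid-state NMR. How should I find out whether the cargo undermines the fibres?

Best answer: Evaporation would be most people's concern, but sealed tubes take care of that.

Think instead about having a carrier made of loose molecules much like its cargo in size. Such assemblies have no fixed stock of sites to fight over, and a guest can become building material. If you ran the familiar saturation transfer difference (STD) competition test, you might see a fragrance response and a weakened gelator response, call it displacement, and reject a formulation that had actually become firmer. Slower gelator release is the probable reason for that pattern.

Gelator STD can decline whether a gel stiffens, softens or stays the same, and neither bulk nor exchange excludes incorporation. So quantify dissolved gelator first, using fully relaxed proton spectra, a coaxial standard and a fragrance-free control at equal gelator concentration. Next, run carbon-13 cross-polarisation magic angle spinning on wet gel. Broad fragrance peaks together with fragrance STD support incorporation, whereas weak STD without those peaks suggests surface contact. Suspect weakening if dissolved gelator rises, and verify it by rheology.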